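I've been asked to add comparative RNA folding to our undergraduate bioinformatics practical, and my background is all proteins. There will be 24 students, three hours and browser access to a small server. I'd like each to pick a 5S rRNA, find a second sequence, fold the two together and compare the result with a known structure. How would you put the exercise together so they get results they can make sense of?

I'd give them a curated menu of sequences and make the choice of partner the experiment. Comparative folding draws on substitutions that preserve base pairing, much like coevolving contacts in proteins. Left to BLAST, students will pick a nearly identical hit and gain almost no information.

Prepare about twelve bacterial 5S rRNAs, each with a reference structure from the Comparative RNA Web site and three partners: one above 95% identity, one around 65 to 80%, and one more distant. Rfam family RF00001 is a good source. Check that all are full length, about 120 nucleotides, and that each reference matches its sequence exactly.

Install ViennaRNA and LocARNA behind a Jupyter notebook. Students fold their sequence alone with RNAfold, then with each partner using LocARNA, which aligns and folds together in seconds at this length. MAFFT followed by RNAalifold is a good alternative if you want the steps visible, though sequence alignment becomes unreliable below roughly 60% identity.

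Supply a script that maps the consensus onto their ungapped sequence and reports both the fraction of reference pairs recovered and the fraction of predicted pairs that are correct. Have them draw the structures in forna and find two compensatory changes by eye. Remove noncanonical pairs from the scoring, and warn them that loop E is full of these and often gets mispredicted.

Allow 30 minutes for an introduction, 30 for a shared E. coli example, 75 for their own sequences and 30 for discussion, leaving 15 spare. Pool everyone's results in a plot of accuracy gain against partner identity. Intermediate partners should tend to help most, but individual cases will vary, so tell them a worse prediction is still a result. Run the whole menu beforehand and keep the outputs in case the server struggles.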